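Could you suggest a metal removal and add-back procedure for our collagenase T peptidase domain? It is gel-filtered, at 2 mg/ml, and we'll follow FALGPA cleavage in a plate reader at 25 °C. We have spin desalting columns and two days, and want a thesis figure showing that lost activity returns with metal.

Because you need the activity back, judge the removal method by the state it leaves the protein in. A reagent can be very selective about what it takes and still do permanent harm in taking it.

Here the selective option is 1,10-phenanthroline, which spares calcium and could nevertheless cost you the figure. Overnight exposure can eliminate roughly half the activity beyond rescue by zinc, calcium or both. Damage to the zinc site is suspected but unproven.

Use 10 mM EDTA overnight at 4 °C, with a mock alongside. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, and dilute to 0.1 mg/ml. Give both samples nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes in the cold, then assay at about 10 µg/ml in matching buffers. Stripped enzyme should still work, and only the two metals together should lift it much, roughly fourfold. The record across labs is uneven, so confirm recovery on a small portion first, against mock enzyme given both metals.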